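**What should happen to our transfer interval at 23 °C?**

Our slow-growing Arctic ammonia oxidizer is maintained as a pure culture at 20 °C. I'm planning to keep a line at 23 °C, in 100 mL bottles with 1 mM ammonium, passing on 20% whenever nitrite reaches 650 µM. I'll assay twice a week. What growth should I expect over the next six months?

**Best answer**

Your question spans both the immediate response to a change and the response many generations later. These can go in opposite directions. Warmth accelerates reactions straight away, whereas any injury passed on to daughter cells needs several divisions to add up.

Each of your bottles covers roughly 2.3 doublings, so the first mostly shows how cells grown at 20 °C behave when warmed. It may well be your fastest, and a forecast based on it could be much too hopeful.

An Arctic ammonia oxidizer can speed up at 23 °C, slow in the next passage, and slow again in the third, probably through accumulated heat damage. That rests on a single strain, so be ready for lengthening intervals without assuming that yours has the same limit.

To find out, run triplicates at both 20 and 23 °C for at least three passages under your transfer rule. Plot the slope of ln(nitrite) by passage, and let the old bottles finish so that you get final nitrite too. Don't treat passage two as the acclimated rate. Count 23 °C as better only if it stays both faster and stable, and otherwise remain at 20 °C.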